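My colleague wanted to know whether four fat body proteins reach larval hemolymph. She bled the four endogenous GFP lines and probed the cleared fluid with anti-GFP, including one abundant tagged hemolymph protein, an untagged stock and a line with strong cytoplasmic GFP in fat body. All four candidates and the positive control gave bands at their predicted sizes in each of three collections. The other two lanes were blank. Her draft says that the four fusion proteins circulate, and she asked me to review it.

The customary design uses a single abundant positive control, and its weakness is that it cannot show how often real circulating proteins go unseen. A tag may disrupt folding or secretion, processing may remove it, or background may cover a faint band. Half or more of true proteins can be lost this way, and high transcript levels are no guarantee against it. When someone interprets blank lanes, or grades a list by the share confirmed, they need at least five comparably tagged, known circulating proteins to provide a detection rate for comparison.

Here, however, every candidate gave a band. There are no misses to explain, and the draft claims only four individual positives. An estimate of the false-negative rate would not change that claim, so her design is adequate and the ordinary review applies.

1. Confirm that the blot worked. The abundant control appeared, so transfer and antibody detection were functioning.

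2. Compare each band with the mass of the mature protein plus about 27 kDa for GFP. All four match their predictions, which argues against free GFP being the signal.

3. Inspect the untagged lane at the same positions and exposure. It is empty, so antibody cross-reaction does not account for the bands.

4. Look for leakage during bleeding. The cytoplasmic line expresses GFP strongly in the source tissue yet gave no hemolymph signal, so damaged cells are an unlikely explanation.

5. Check reproducibility. Each band appeared in all three collections.

6. Match the wording to the evidence. She concludes that these four fusions circulate and makes no claim about untested proteins.

I would approve the conclusion as written. She should show the blots with their control lanes and size markers, state the amount loaded, and go ahead without ordering more stocks.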